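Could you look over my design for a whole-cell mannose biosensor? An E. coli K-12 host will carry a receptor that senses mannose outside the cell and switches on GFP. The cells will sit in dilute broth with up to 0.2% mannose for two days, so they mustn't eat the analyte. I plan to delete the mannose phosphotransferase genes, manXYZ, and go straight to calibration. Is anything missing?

Test the host first. Transporter mutants can keep feeding: E. coli PBIO729 grows on 1% sorbose without sorAM, whereas deleting the reductase gene sorE stops use but makes sorbose inhibitory. Mannose could behave similarly.

Grow parent and mutant for 72 hours in minimal medium with 0.2% mannose, glucose or no carbon, and compare broth growth with and without mannose. If use persists, try deleting the isomerase gene manA in frame, recheck for use and inhibition, and complement. If it doesn't, keep your manXYZ mutant, confirm that mannose levels hold steady, and calibrate.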